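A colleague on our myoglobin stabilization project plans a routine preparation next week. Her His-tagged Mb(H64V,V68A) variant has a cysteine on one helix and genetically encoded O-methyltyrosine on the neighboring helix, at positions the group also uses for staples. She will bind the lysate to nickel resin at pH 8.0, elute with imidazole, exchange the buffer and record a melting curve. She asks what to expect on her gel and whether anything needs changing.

She should expect a main band near 18 kDa on a reducing gel, much like the parent's.

Nickel purification deserves a second look when a tagged myoglobin contains both a cysteine and an encoded electrophile, such as chloroacetamido-phenylalanine. Those chains can bond to one another, and the tagged nickel route can yield enough dimer and oligomer to make a sound staple site look poor. Her unnatural residue, however, is O-methyltyrosine. It has no electrophilic group for cysteine to attack, so it can form neither a staple nor that kind of link between chains. For purification purposes, this is an ordinary mutant, and recloning it for ion exchange would gain her nothing.

An exposed cysteine can still form a normal disulfide. If she sees a double-size band that disappears with reducing agent, she should adjust the redox conditions. An intact mass will check that the intended residue was incorporated, and the parent should be melted in the same buffer for comparison. She should go ahead with the nickel preparation as planned.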